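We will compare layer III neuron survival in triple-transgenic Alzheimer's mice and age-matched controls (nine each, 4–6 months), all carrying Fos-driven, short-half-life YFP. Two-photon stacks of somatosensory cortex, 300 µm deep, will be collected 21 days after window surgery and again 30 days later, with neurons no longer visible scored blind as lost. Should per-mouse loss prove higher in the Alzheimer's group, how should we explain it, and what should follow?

I first need to ask what makes a neuron visible here. The Fos promoter responds to recent activity, and short-lived YFP fades within hours once expression stops. Each stack therefore shows the neurons that were recently driven strongly enough to express it. A healthy cell that is bright on day 21 can be dark on day 51 without having moved.

Could that be a small error on top of real death? It would have to be rarer than the death being measured, or reliably equal between genotypes. I would expect true loss over one month in these young mice to be a few percent at most, as a rough estimate, whereas a large fraction of Fos-labelled cells can change between sessions. Nor can I assume that this turnover cancels, because amyloid and tau pathology can alter excitability and activity-dependent transcription. Even extra activity at the first session could produce more apparent loss at the second. Blind scoring cannot separate a dark cell from a dead one.

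I also wonder about window clouding, which could hide dim cells at 300 µm. Three weeks of recovery helps, and checking vessel sharpness and image quality at matched depths should reveal it, so I consider it secondary.

I would report a higher value in the Alzheimer's group as reduced persistence of Fos-YFP labelling, most likely reflecting altered activity or Fos regulation. It would not establish poorer survival. In these stacks, I would count newly labelled cells too, and add sessions to see whether the lost ones reappear. To measure survival, I would add a constitutive neuronal marker, such as synapsin-driven nuclear mCherry, before baseline imaging, and score loss only when that marker disappears while its neighbours remain clear. Finally, I would register the imaged volumes to NeuN and DAPI histology, expecting to find most of the missing neurons still there.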